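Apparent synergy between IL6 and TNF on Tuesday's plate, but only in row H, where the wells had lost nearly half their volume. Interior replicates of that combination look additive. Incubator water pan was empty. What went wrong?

Evaporation is almost certainly the cause. With the water pan empty, the edge wells dried fastest, and losing half the volume roughly doubled the concentration of IL6, TNF and anything the cells secreted. It also concentrated the salts, and that osmotic stress can itself boost inflammatory signalling. Your interior wells are the ones to believe, and they indicate an additive effect.

Exclude all of row H on the grounds of volume loss, and check row A and the outer columns too. Don't try to correct the values for volume, because the cells experienced different conditions.

Refill the pan with sterile water, let the humidity recover overnight and add it to a weekly checklist. Tell anyone else who had plates in there, since theirs may be affected.

For the repeat, fill the perimeter with 200 µl PBS and scatter untreated, IL6, TNF and combination wells across the inner 60. Keep the plate away from the door and fan, and check volumes at harvest. If the edges still dry out, use a gas-permeable seal or a vented humidified box.

If synergy is the question you care about, make that repeat a small dose matrix, running from submaximal doses to twice Tuesday's concentrations. That will also show whether the higher doses reproduce any of the row H effect.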